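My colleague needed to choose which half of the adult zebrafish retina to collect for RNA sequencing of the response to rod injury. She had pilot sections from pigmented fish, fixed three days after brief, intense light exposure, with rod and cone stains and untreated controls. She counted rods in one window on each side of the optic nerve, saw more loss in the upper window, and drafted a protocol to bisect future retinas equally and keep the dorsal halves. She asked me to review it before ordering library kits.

Her windows are anchored on the nerve, whereas her dissection will pass through the middle of the retina. In zebrafish these are different places, because the nerve head lies within the ventral half. The narrow band of rod damage can be dorsal to the nerve and still mostly ventral to her cut. She could count perfectly and then discard most of the tissue she wants to sequence. Longer windows or length normalization would keep the same misassignment.

I recommend reanalyzing the pilot images before choosing a half.

1. Trace the retina from the ventral margin to the dorsal margin. Call this length L, and mark both L/2 and the nerve.
2. Record the rod lesion's ventral border, a, and dorsal border, b, along the trace. Use one criterion throughout, such as rhodopsin signal reduced by at least half relative to the same position in controls.
3. Compute max(0, min(b, L/2) − a) for the ventral half and max(0, b − max(a, L/2)) for the dorsal half. Convert each to a percentage of L/2.
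4. Do this separately for each stained cone subtype. UV and blue cone lesions can lean dorsally while rod lesions lean ventrally, so the other half cannot be assumed to be an uninjured control.
5. Repeat at matched anterior, central and posterior levels where available, comparing halves within each fish.
6. Plot the borders and both landmarks on one axis to see how much damage changes sides. Recalculate with the midpoint displaced by the tracing error.
7. Count rods at defined distances from the midpoint, since the fraction lost also matters for her samples.

She should collect the half that consistently contains more rod injury. It may well be ventral, but patterns can vary with lamp and exposure, so her own sections must decide. If small midpoint shifts change the choice, a central strip containing the band would be a safer sample.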